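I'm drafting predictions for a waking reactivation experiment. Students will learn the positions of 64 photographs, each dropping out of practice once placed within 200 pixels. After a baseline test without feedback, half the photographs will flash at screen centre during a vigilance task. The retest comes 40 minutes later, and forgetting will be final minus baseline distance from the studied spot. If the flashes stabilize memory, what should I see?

Start from the fact that practice ends as soon as an answer is near enough. Whatever inaccuracy remains tends to last, so that people later reproduce their own answer more closely than the one they were shown. A prompt that adds no new information probably strengthens this homemade version.

A central flash doesn't reveal where a photograph belongs, so I'd expect flashed photographs to stay nearer their baseline placements without necessarily approaching their targets. Your subtraction would catch only part of that. An unflashed photograph that begins 90 pixels off and strays 30 at right angles to that offset registers about 5 pixels of forgetting. You might see a small or undetectable advantage and take it for a failed manipulation.

Write the prediction in terms of drift, the straight-line distance from baseline placement to retest placement. Set aside likely baseline guesses, and match flashed and unflashed photographs on baseline error. Specify that drift stays primary only if, with conditions combined, it averages less than final error for most students. Then subtract mean flashed drift from mean unflashed drift for each student, predicting a positive difference. Don't shrink your sample on the strength of this, as the gain in sensitivity is tentative, and report distance from the studied spot as your secondary measure of accuracy.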